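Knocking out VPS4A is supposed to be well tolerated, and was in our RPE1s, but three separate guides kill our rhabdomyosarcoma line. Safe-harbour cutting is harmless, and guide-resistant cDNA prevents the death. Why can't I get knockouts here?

Your line has probably lost some or all of its VPS4B, making its paralogue VPS4A essential. This synthetic lethality is well documented in rhabdomyosarcoma, often through loss of 18q, and your controls show that the killing is on target.

Blot VPS4B in your own parental stock alongside RPE1, since expression may differ between stocks, and check copy number, using DepMap if your line is listed. Losing one copy can be enough. Then express VPS4B and repeat the knockout, which should both confirm the explanation and give you viable clones. If VPS4B looks normal, still try this, as the line may need more total VPS4.

To study the loss itself, knock out VPS4A in cells carrying a doxycycline-inducible version of your resistant cDNA, then withdraw doxycycline. For a quicker look, assay pools three to five days after editing.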